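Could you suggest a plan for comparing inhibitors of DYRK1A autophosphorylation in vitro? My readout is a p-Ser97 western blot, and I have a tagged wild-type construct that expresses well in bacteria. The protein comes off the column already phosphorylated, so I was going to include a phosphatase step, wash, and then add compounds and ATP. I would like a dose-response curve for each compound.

Change the starting protein, because Ser97 reacts during folding and your stripped, mature enzyme will stay essentially blank.

1. Mutate Tyr319 to glutamate or aspartate to mimic the activation-loop phosphorylation that Ser97 seems to need. Those substitutions at Tyr321 cause aggregation.
2. Express the mutant in E. coli from a cold-shock vector for 24 hours at 6 °C, which keeps p-Ser97 low. Wild type grown this way won't respond.
3. Purify it cold, with no phosphatase.
4. Check that p-Ser97 rises after two hours with 100 µM ATP at 37 °C, and then titrate your compounds against that rise.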